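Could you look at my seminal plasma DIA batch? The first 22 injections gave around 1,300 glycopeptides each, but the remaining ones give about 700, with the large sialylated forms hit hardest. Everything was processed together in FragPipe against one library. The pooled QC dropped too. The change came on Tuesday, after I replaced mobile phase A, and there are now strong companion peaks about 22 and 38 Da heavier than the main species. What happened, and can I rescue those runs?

Those are sodium (+21.98 Da) and potassium (+37.96 Da) adducts, almost certainly from the new mobile phase A or its bottle. They split the signal, especially for sialylated glycopeptides, into masses your library lacks.

Remake A with fresh LC-MS water and formic acid in a bottle that has never seen detergent. Purge the lines, flush the trap and column, and repeat the QC. If adducts persist, replace the inlet filter and trap, then the column.

Once the QC is back near 1,300, reinject the affected samples, plus a few early ones to check comparability. Searching for adducts may recover some identifications, but won't restore reliable quantification. If no sample remains, analyse those runs as a separate batch, keeping only glycopeptides reproducible in its QCs, and check that your biological groups span both batches.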